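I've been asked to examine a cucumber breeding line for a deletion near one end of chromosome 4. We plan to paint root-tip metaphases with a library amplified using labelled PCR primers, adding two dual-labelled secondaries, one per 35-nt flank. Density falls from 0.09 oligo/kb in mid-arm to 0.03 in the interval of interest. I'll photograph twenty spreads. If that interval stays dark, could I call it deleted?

I would be arguing from absence, so I need to know how much of the bound probe I can detect. Copying a sequence into a duplex doubles the kinds of tag it carries, and reporters chosen for the original tags leave the complementary ones vacant.

Both of my PCR strands will hybridize. That makes four flank sequences on the chromosome, with secondaries for only two. My ceiling averages three dyes per strand instead of five, and the thinnest part of the paint will fade first. I could report a deletion in DNA that is still there.

So darkness wouldn't be enough. I'll order all four secondaries, both flanks and both reverse complements, as 33-mers with the primer dye at each end. Some may pair in the tube, but four still give the brighter paint, about as good as making single-stranded probes. I'll denature 1 µL of a 10 µM premix with 1 µL of probe in 20 µL of hybridization mix and incubate overnight at 37°C. Before interpreting any gap, I need to see that interval in a normal line painted with the same four secondaries at the same exposure.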